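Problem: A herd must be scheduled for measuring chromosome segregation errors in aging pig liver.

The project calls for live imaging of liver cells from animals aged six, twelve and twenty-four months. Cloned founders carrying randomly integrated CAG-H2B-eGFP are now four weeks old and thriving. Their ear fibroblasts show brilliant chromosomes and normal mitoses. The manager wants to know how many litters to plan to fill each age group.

Likely obstacle: These animals may not reach the first sampling age. Strong CAG-driven H2B-eGFP can be followed at three to five months by lameness, tremor and ataxia requiring euthanasia. Offspring can be affected too. Overexpression is suspected but unproven.

Immediate action: Postpone expansion and score gait regularly. Examine brain, spinal cord and muscle from any affected pig.

Remedy: Build the cohorts from a heterozygous beta-actin knock-in, which gives healthy breeders and ample signal at roughly half the intensity. Use Cas9 to insert an encephalomyocarditis virus internal ribosome entry site and porcine H2B-eGFP into the ACTB 3′ untranslated region. Retain actin's coding sequence, stop codon and polyadenylation signal. Use a circular donor with approximately 1 kb arms, lacking a promoter, extra polyadenylation signal, drug marker and intact guide target. Sort fetal fibroblasts around day four, raise single-cell colonies, and confirm both junctions and a wild-type allele with external primers before cloning.

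Scheduling: Commit to litters once founders and offspring remain sound well beyond five months. Cross carriers to wild types and plan twice as many piglets as carriers needed, plus an allowance for losses.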